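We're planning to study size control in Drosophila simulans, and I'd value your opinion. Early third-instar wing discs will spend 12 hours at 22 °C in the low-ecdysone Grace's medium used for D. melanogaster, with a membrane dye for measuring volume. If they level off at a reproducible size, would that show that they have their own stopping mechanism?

An endpoint reached in isolation may be set by the surroundings. Without an animal to break down inhibitory substances, tissue can stall, and identical dishes can make it stall reproducibly.

Young melanogaster discs are probably held back in culture by adenosine, which the larva would normally clear. I'd suspect the same in so close a relative, so your stopping size could be well below what the discs can reach.

Before making the claim, give half of a sibling group adenosine deaminase at 8.3 ng/ml from dissection, and give the rest vehicle. This reportedly helps young melanogaster discs, whereas methoprene does not, but treat the dose as a starting point for simulans. Compare late volume growth and mitoses. Growth beyond the original size would show that the stop depended on the medium. If both groups stop together, check oxygen, compression and insulin signalling next.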